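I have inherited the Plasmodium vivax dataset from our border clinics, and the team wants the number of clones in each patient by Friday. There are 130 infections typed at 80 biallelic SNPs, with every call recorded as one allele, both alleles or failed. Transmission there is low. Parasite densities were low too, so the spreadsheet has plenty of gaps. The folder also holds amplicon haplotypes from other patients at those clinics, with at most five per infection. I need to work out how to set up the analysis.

The usual move would be to run THE REAL McCOIL's categorical method with a roomy maxCOI and trust homozygous samples to settle at one, but they do not always do so. At low transmission, a sample without any heterozygous calls can land near a generous cap, particularly if it has many missing or minor-allele calls. My gaps make that relevant.

I will therefore set maxCOI to 5, from the independent haplotypes, and start M0 at 2. Beside each estimate I will list the missing, heterozygous and homozygous minor-allele fractions. I will compare observed heterozygosity with the average of 1 − p^m − (1 − p)^m over called loci, for allele frequency p and m clones. That formula assumes unrelated clones, and vivax infections often contain relatives, so it is only a rough guide.

The support for a tighter cap comes from simulations in which the true maximum was known, and mine is not. I will repeat the fit with caps of 8 and 15 and different starts. Homozygous samples that leap upward are artifacts. Samples stuck at 5 with heterozygosity supporting more would make me raise the cap.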